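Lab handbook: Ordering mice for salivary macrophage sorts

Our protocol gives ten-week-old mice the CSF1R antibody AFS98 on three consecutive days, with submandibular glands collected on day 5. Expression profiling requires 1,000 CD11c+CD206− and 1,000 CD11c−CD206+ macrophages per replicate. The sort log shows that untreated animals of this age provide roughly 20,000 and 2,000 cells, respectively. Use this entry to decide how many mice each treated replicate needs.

Macrophage subsets that both need CSF1R to develop can still respond differently to a short blockade. CD11c+ cells are markedly depleted, but CD206+ results range from relative sparing to heavy loss between labs, so check our regimen yourself.

1. Begin by assuming that 0.05–0.2 of each subset remains, because relying on sparing could leave you short. At 0.05, expect 1,000 CD11c+ and 100 CD206+ cells per mouse.

2. Calculate required cells × safety factor ÷ treated yield for each, round up, and take the larger answer, because either could be limiting. With a factor of two, provisionally allow twenty mice.

3. Pilot a few treated and isotype mice, recording absolute subset counts per gland. Totals mostly track CD11c+ cells, and percentages can rise without any expansion.

4. Stain sections for F4/80 and CD206, because poor extraction can resemble depletion.

5. Recalculate using each treated-to-isotype ratio before ordering, because the difference can be large. If CD206+ retention were 0.8 while CD11c+ retention stayed at 0.05, two mice would suffice.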